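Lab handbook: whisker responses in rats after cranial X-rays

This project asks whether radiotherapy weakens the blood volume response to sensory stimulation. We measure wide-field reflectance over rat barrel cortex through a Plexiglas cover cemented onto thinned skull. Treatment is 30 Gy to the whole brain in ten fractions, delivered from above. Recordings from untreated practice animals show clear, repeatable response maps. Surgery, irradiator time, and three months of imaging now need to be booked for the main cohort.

Book the irradiator before the surgery. A treatment course can degrade the optics of an implanted Plexiglas and cement window. Blur and stray light then flatten the response map, which looks like vascular injury. Imaging each rat before and after treatment would mix the two effects, and windowed shams would not help because their covers receive no dose.

1. Assign age-matched rats at random to X-rays or anesthesia only. The second group supplies the untreated reference, since there will be no pretreatment images.
2. Deliver all ten weekday fractions of 3 Gy with nothing on the skull. This is the essential step, because it leaves every cover unexposed.
3. Fit covers in both groups roughly 7–14 days after the final fraction. That gap has not been validated, so let skin condition and body weight decide.
4. Let the rats heal, then spend a week habituating them to head fixation, because stress and movement distort hemodynamics.
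5. Record both groups about 28, 56, and 84 days after treatment ends. Controls recorded only once would leave age and cover wear mixed with the radiation effect.
6. Log raw reflectance and vessel sharpness at unchanged settings on each visit, to catch deteriorating covers. If a fluorescent indicator is added, log its raw brightness and correct it for hemoglobin absorption.
7. Compare evoked responses and resting spectra between groups at each visit. Suspect optics if all frequencies fall together. A selective fall above the noise floor is more likely physiological.
8. Flag any rat irradiated with its cover attached. Its deficit could be real, optical, or both, and needs confirming in animals implanted afterwards.

This precaution rests on limited, unquantified experience in mice, and may not hold for glass or lower doses. Before approving any design with pretreatment imaging, verify in living rats that exposed and unexposed covers stay optically equivalent for the full three months.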